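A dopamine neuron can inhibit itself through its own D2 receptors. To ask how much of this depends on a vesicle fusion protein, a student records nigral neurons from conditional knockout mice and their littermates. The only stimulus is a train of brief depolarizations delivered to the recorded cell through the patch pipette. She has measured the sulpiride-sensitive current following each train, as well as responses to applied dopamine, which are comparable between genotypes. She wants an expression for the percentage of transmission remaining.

Divide the mean mutant current by the mean control current and multiply by 100. To see why this suffices, consider which cells the stimulus activates.

Write the control response approximately as D + N, where D comes from dopamine neurons and N from any norepinephrine axons excited alongside them. If the deletion leaves a fraction f of D, the measured ratio is (fD + N)/(D + N).

With an extracellular stimulating electrode, N is positive and pushes this ratio above f, especially when f is small. That arrangement calls for suppressing N with UK14,304 in both genotypes, checking reversal with idazoxan, and comparing the resistant amplitudes.

Here the stimulus enters a single dopamine neuron through its patch pipette. It does not excite passing axons, so N is zero and the ratio becomes fD/D = f. There is no evoked norepinephrine input to remove.

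The student should therefore average within mice, take the ordinary ratio, and bootstrap mice for a confidence interval. The answer describes D2 transmission, which need not be proportional to release.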